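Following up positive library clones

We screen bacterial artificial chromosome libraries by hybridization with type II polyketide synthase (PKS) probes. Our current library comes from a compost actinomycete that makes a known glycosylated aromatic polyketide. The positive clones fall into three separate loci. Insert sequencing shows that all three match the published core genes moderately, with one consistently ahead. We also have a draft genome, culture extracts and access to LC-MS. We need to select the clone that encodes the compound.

Core PKS genes are conserved across different products, so their similarity, whether measured by hybridization or alignment, reflects ancestry more than final structure. The producer can rank lower on every gene and lack a database hit to a structural relative. Use rankings only to shortlist.

1. List the enzymes needed for the compound's distinctive decorations, and search the whole genome with characterized examples using tblastn. Favor complete hits grouped together, including a glycosyltransferase for sugars, because scattered weak hits may serve other pathways.

2. Provisionally assign the whole molecule to the locus holding those genes and a complete minimal PKS (ketosynthase, chain length factor and acyl carrier protein), even if it ranks last. This step matters most. That locus can build its own backbone, so involve the top scorer only if a function is missing or experiments demand it. If candidates share the tailoring genes and nothing else separates them, write "unresolved."

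3. Compare transcripts or proteins from every locus in producing and nonproducing cultures, because the source should track production. For silent loci, overexpress SARP family activators in several media, with an empty-vector control to isolate their effect.

4. Inactivate the ketosynthase or chain length factor of the locus that tracks production, then complement it. Loss and recovery of the compound tie it to that locus.

5. Express the entire cluster in another host, with and without the activator, to test sufficiency. An unproductive clone may simply be silent, so it does not establish a need for a second cluster.

During these assays, also track mycothiol-derived N-acetylcysteine adducts at the parent mass plus 163.03 Da, or plus 161.01 Da after oxidation. Leave this modification out of step 1, because its genes can lie elsewhere.

Support for this approach is limited, and laboratories report mixed outcomes. It may not suit every strain, so complete step 4 before treating an assignment as settled. Weaker matches are not generally better, and near identity across a complete, verified cluster remains strong evidence.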